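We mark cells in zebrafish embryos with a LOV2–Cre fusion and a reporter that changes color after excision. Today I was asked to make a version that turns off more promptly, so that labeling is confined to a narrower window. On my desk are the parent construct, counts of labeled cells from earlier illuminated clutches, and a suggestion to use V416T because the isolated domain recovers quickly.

A quick photocycle is no use if cells get labeled before I switch on the lamp. My starting assumption should be that background will rise, because substitutions that alter recovery often compromise the cage, and every stray excision is inherited. The support for this is a single yeast fusion, with mixed findings from other labs, so I must look in fish.

I will make several variants and split each injected clutch into lit and unlit groups, alongside the parent, matching dose, temperature and age. Prolonged illumination will give me the ceiling. I will record dark labeling separately and compute induction as (light − dark)/(ceiling − dark). Only tight, responsive variants continue.

Less labeling could simply mean worse Cre, so I will then use 10- and 60-second cycles with the light on for 10–50% of the time. Faster shutoff should produce a deficit that closes as the gaps shrink.

I will promise no particular window yet, as even a good variant may keep little of the isolated domain's speed advantage.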